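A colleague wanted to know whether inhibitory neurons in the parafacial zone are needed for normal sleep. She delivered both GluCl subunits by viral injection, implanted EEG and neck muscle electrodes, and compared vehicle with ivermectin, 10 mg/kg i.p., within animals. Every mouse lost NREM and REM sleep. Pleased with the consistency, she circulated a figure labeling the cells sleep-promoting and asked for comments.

The label should come off. At 10 mg/kg, ivermectin alone can keep mice awake at the expense of both sleep states, and it can do so just as consistently as silencing would. She should add surgically matched mice carrying only the inactive β subunit and try 5 mg/kg, confirming that it spares their sleep while suppressing the neurons in two-subunit animals. There is little room below that, as 2.5 mg/kg may be ineffective. These thinly supported doses need local validation. Her conclusion should then rest on the group × treatment interaction.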